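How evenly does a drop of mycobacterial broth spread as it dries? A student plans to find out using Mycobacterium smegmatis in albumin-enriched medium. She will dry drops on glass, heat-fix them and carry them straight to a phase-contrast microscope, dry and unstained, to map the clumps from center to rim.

The customary preparation is heat fixation, whose weakness is that broth smears come off during staining. Write the material seen as S = D × (1 − f), where D is the amount deposited and f is the fraction washed away.

For stained smears, f can be large, which justifies using UV-C after heat to make the albumin a lasting film. These slides meet no stain or rinse, so f = 0 and S = D. She should map the clumps with heat fixation alone, as planned.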